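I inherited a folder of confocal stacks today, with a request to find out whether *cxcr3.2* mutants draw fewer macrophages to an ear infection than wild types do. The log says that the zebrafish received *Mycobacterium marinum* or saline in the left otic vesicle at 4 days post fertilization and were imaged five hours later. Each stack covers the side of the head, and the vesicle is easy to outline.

That tidy outline would serve for three-day fish. Mine are a day older, when recruited macrophages often remain around the vesicle, so interior counts could make both genotypes look equally poor.

I will add a surrounding zone, ending where infected and saline wild-type densities become equal, and freeze its width before opening the mutant files. I will record both compartments and compare their sums after subtracting each genotype's saline mean. With only qualitative evidence on how many cells stay outside, I should also confirm that slightly different widths give the same answer.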